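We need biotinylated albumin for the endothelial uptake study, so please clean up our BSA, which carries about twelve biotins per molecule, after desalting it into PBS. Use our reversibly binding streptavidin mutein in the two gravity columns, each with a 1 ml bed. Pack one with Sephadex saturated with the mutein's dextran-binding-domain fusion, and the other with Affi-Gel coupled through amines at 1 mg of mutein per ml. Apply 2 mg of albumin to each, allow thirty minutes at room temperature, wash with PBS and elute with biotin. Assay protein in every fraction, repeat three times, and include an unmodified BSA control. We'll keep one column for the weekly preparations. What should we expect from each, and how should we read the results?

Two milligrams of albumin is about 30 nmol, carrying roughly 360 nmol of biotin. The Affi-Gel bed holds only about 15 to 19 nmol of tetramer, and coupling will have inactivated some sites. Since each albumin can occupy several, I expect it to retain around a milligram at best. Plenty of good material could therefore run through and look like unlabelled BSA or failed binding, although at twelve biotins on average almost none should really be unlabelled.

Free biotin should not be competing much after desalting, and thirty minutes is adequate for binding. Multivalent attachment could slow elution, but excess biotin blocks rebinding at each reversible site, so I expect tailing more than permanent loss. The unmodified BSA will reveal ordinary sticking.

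To rank the columns, I need the same count for Sephadex: how many tetramers are in the bed, and how many albumins does each catch? Anchoring through a domain should spare the binding pockets, but it says nothing about how many molecules fit. Only experiment supplies that answer, and the evidence so far is limited. The fusion tends to load sparsely even at saturation, possibly because its anchor takes up bead surface, and this outweighs its better binding per molecule. I expect it to hold around half a milligram, about half as much as Affi-Gel.

I'll keep the 2 mg load, because overloading both columns is what reveals their capacities. Input minus flow-through and washes will give the amount bound, and the eluate will show how much comes back. Heavier breakthrough from Sephadex would be normal and no reason to remake the fusion. If the three runs confirm this, Affi-Gel becomes the weekly column, loaded a little below its measured limit, with the eluate desalted before it reaches cells.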